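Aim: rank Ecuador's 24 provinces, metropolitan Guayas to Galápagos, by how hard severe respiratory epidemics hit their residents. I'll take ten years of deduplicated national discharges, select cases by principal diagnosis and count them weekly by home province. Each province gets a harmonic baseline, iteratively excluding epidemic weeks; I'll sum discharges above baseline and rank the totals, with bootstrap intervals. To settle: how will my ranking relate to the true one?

Your provinces differ in much more than epidemic intensity, above all in population. Guayas has over four million residents and Galápagos roughly 30,000. Subtracting each baseline removes the usual admissions, but the remaining excess still scales with the number of people at risk. An illustrative excess of 10 per 100,000 gives over 400 discharges in Guayas, while ten times that rate gives about 30 in Galápagos. Real differences in intensity are probably severalfold, far too small to overcome a population range above a hundredfold. Bootstrap intervals will only make that ordering look secure.

Hospital access also differs. Counting by home province handles referrals, but misses people who are never admitted. This could reorder provinces with similar rates, though it should matter much less than population.

Your ranking will therefore mostly follow population, with Guayas and Pichincha near the top and Galápagos at or near the bottom, however hard their residents were hit. Divide each province's excess by its resident person-years, preferably estimating it by age group and standardising, then bootstrap and rank those rates. Expect wide rank intervals for small provinces, and describe the result as excess hospitalisation per resident. Keep the totals as a measure of caseload.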